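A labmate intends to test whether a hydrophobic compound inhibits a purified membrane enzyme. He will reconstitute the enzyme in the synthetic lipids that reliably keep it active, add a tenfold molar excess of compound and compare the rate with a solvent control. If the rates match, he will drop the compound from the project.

Testing one dose in trusted lipids is customary, but it assumes that a membrane that supports activity will also reveal inhibition. That can fail. G907 lowers the ATPase activity of MsbA at a tenfold excess in POPE/POPG, yet needs about 300-fold to lower it substantially in DMPC/DMPA, where the protein is also active. Poorer entry into the bilayer is one possible explanation. It is uncertain whether other proteins and compounds behave this way, so he needs to find out for his own.

He should prepare the enzyme in his regular lipids and in a blend resembling its native membrane. Each preparation gets a solvent control and the compound at 10, 100 and 300 moles per mole of protein, with no differences in lipid-to-protein ratio, temperature or preincubation time.

If both are unaffected, he should check the compound and assay before dropping anything. If both are inhibited at a low dose, his regular lipids will do. If the native-like blend needs much less compound, he should move his inhibitor experiments into it.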